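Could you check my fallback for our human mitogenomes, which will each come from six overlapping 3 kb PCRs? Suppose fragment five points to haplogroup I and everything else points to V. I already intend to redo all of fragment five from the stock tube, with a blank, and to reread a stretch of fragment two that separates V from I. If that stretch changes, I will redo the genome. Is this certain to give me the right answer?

It is the right procedure, and it will expose a wrong majority when your chosen stretch distinguishes that majority from the stock. Most often, the lone dissenting fragment is the error. Sometimes it alone matches the stock, so it repeats faithfully while the other five change on resequencing. Your second test catches what the repeat would miss.

It cannot guarantee every base. A matching stretch of fragment two does not directly test the remaining fragments, and an exchange between close maternal lineages may leave few differences to see. Amplify that stretch afresh from the stock, since rereading the old product would preserve any error. Read fragment five through both overlaps as well, because these can reveal a wrong neighbor.

Then go ahead. If both fresh products support V, replace fragment five. If both original results hold, evaluate the unusual variants as candidate private mutations. If either new product contradicts the original majority, withdraw V and resequence all six fragments before naming the haplogroup.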